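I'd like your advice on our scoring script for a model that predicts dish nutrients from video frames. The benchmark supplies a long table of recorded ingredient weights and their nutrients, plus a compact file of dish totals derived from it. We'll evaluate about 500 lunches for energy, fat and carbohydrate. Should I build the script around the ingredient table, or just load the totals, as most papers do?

Those totals are aggregates, and aggregation hides where a number came from. An absurd component can disappear into a sum that merely looks high, after which it is scored as the predictor's mistake.

A 30 g serving of nuts entered as 300 g could leave a lunch with a believable mass while adding well over 1,000 kcal. Your model would seem to undershoot severely. Gross weight errors in under 1% of dishes can noticeably raise mean absolute error and multiply the width of agreement limits, and the compact file gives you little means of tracing them.

Use the ingredient table, but check it before scoring, because simply adding it up again would reproduce its errors. Have the script flag impossible dish values, weights far from an ingredient's usual portion, and sums that disagree with the totals. Review the frames for those lunches. Edit only where there is independent evidence, then regenerate mass and every nutrient. Retain authentic large portions, and omit unrecoverable records from the edited copy.

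Have it print two sets of results from the same predictions, one on untouched labels for comparison with those papers and one on corrected labels, together with the tally of edits and omissions.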